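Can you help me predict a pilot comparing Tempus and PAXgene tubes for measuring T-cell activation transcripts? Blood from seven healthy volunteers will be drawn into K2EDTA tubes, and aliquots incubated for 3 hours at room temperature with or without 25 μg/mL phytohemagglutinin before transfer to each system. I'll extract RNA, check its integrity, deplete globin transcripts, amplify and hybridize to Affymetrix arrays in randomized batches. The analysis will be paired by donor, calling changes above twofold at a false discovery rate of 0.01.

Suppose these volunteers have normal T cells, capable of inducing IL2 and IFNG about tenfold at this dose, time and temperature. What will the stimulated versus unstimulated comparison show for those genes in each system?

Phytohemagglutinin cross-links T-cell surface receptors, triggering the sustained calcium entry that activates calcineurin and NFAT and drives IL2 and IFNG transcription. K2EDTA tubes contain roughly 4 to 5 mM EDTA, enough to bind essentially all the free calcium in plasma, and it remains present throughout your incubation.

Expect little or no induction of either gene in either system, with both probably missing your twofold cutoff despite normal T cells and intact RNA. Tempus and PAXgene only preserve the transcripts present at transfer, so this shared negative would say nothing about their relative performance.

Draw into lithium or sodium heparin instead, and confirm induction by RT-qPCR before running the arrays.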